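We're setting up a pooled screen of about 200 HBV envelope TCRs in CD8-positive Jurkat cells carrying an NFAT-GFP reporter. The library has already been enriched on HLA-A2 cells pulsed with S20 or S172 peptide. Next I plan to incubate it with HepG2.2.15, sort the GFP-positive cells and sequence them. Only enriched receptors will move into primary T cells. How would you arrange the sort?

Split the library across several targets before discarding anything. A sort reports only what its stimulator displays, and HepG2.2.15 can activate S20 receptors while leaving useful S172 receptors silent. You could get a convincing hit list with one specificity missing, however deeply you sequence.

Use three arms: HepG2.2.15, the higher-envelope HepG2-SML, and HLA-A2 HeLa transfected with full-length S containing your epitopes. Add antigen-negative arms for both backgrounds, and save unsorted cells.

Assign each receptor to its epitope using separate peptide sorts. Then calculate its enrichment in each arm against the corresponding negative. Count absence against a receptor only if it was well represented in the input and others sharing its epitope were specifically enriched there. If an epitope yields nothing anywhere, increase antigen and try a further background. Remove receptors activated by the negatives.

Check hits for killing and IFN-γ in primary cells, finishing on infected liver cells.

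The miss may reflect limited antigen and modest avidity, possibly with a background effect. Evidence is sparse, so retest a few discordant receptors individually in your reporter.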